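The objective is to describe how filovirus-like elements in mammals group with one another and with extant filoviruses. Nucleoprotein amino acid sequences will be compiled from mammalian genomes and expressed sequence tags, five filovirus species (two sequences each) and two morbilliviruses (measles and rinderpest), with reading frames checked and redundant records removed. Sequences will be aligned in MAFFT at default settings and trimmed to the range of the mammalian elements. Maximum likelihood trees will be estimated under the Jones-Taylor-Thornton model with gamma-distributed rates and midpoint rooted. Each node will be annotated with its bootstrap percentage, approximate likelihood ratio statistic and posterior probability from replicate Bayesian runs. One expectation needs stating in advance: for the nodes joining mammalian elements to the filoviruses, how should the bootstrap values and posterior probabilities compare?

Posterior probabilities should generally equal or exceed the corresponding bootstrap proportions. Bootstrapping resamples alignment columns, so a grouping that rests on a few sites is lost in many replicates. The Bayesian analysis conditions on the observed alignment and model, and can turn a modest likelihood advantage into high probability. Short, diverged mammalian elements make such a gap especially likely.

The distant morbilliviruses and decayed insertions could introduce alignment error or long-branch effects. Both methods use the same alignment, however, and poor model fit tends to make posteriors overconfident, which would usually widen the gap. Poor convergence would show up as disagreement between replicate runs, while midpoint rooting does not change support for any unrooted split.

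The expectation therefore stands. Clearly resolved nodes should approach the maximum on both measures, while less certain ones might pair a posterior of 0.95 or more with a bootstrap of roughly 60 to 80%. We will treat that difference as ordinary, calling groupings well supported when both measures are high and tentative when only the posterior is.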